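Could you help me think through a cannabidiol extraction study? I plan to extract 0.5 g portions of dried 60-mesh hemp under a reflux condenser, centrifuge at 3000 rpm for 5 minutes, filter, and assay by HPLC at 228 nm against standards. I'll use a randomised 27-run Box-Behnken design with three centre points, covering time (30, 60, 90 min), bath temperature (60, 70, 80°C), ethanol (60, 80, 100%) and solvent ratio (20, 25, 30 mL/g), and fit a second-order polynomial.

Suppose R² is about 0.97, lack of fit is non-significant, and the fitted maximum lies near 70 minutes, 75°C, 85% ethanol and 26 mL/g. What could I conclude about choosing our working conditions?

Your design suits the question: four factors need 24 edge runs plus your three centre points, leaving 12 residual degrees of freedom after fitting the quadratic. The predicted maximum also lies comfortably inside the tested region, so you aren't extrapolating.

The main chemical concern is that unheated hemp holds much of its cannabidiol as the acid, CBDA, which heat converts to CBD. Some apparent extraction gain could therefore be conversion. If that dominated, however, you would expect yield to keep climbing towards 90 minutes and 80°C, since decarboxylation is slow at these temperatures and unlikely to finish. An interior maximum argues against that. Some conversion may contribute, but it still counts as recovered CBD, provided your HPLC resolves the two compounds. Checking the CBDA peak will tell you how much potential product remains.

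Your hottest bath is also near the boiling point of these solvents, so liquid temperature may level off around 78 to 80°C. That affects only the top edge of the design by a degree or two, and the condenser limits solvent loss, so it is unlikely to move the optimum much.

You can reasonably adopt about 70 minutes, a 75°C bath, 85% ethanol and 26 mL/g, or 13 mL per 0.5 g portion, as working conditions for this material at this scale. With yield expressed per gram of hemp, the fit supports these as close to the best settings in the ranges tested. Confirm them with a few fresh extractions against the model's prediction interval. The surface is flat near its maximum, so modestly less time or solvent will probably cost little yield.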